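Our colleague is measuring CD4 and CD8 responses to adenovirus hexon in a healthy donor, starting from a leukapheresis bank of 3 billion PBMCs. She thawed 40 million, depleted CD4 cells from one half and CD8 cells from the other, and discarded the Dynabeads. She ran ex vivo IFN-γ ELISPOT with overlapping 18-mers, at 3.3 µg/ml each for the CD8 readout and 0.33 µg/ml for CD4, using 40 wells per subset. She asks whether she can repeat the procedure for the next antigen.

Yes, she can repeat it unchanged. Discarding the beads is a problem when blood limits the number of wells. In that case, plating CD8 cells on their beads and using the unbound cells for CD4 gets both assays from half the sample. Her run used little more than 1% of the leukapheresis bank, so there is no shortage to solve, and validating a new preparation would gain her almost nothing.

Her ordinary procedure should go as follows.

1. Count out two portions of 20 million PBMCs, each at 6 million/ml in PBS with 2% serum.
2. Add washed anti-CD4 Dynabeads to one and anti-CD8 Dynabeads to the other, at five to ten beads per expected target cell. Keep both rocking at 4°C for 20 minutes.
3. Draw off the unbound cells on the magnet, repeat to remove stray beads, and discard the bound material. Check by flow cytometry, where possible, that depletion is better than 95%.
4. Pellet each preparation and resuspend it in 4 ml of culture medium, enough for 40 wells of 100 µl.
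5. Stimulate the CD4-depleted cells, which report CD8 responses, with 3.3 µg/ml per peptide. Stimulate the CD8-depleted cells, which report CD4 responses, with 0.33 µg/ml. Include positive controls and negative wells with matched DMSO.
6. Culture for 24 hours, develop the plates, and record spots per 500,000 original PBMCs.

Her two doses are worth keeping however many cells she has. CD8 responses to 18-mers need around 3 µg/ml, while that much peptide may reduce CD4 spots roughly threefold. The CD4 effect is not firmly established, and she has ample cells to titrate if she wishes. Her CD4 cells also remain free of beads and alongside their accessory cells, as they should. She can go ahead with the next antigen.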